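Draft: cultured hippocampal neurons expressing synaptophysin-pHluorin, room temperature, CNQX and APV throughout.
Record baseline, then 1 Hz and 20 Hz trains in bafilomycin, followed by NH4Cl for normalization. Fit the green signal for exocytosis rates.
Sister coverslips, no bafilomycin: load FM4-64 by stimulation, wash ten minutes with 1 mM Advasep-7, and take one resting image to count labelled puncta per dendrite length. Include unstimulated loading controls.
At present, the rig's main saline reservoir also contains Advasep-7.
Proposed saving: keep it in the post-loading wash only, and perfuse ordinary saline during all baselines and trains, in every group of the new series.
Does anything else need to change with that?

Advasep-7 is a modified cyclodextrin that scavenges styryl dye from surface membranes. Its useful work here happens after FM4-64 loading, and the proposal keeps that ten-minute wash intact. The question is whether it has been doing a second job in the main reservoir.

Could its removal let red dye contaminate the green measurements? That would be a concern if the same neurons carried both probes, but the pHluorin recordings and the FM4-64 counts use separate coverslips. There is no dye to scavenge during the baselines or the 1 Hz and 20 Hz trains.

Could released FM4-64 settle back onto membranes and inflate the counts? Continuous scavenging helps during stimulated destaining, when vesicles keep discharging dye, although results on that benefit differ between labs. These coverslips provide just one resting image after the wash, with CNQX and APV suppressing recurrent activity. Little dye should emerge in that interval, and the unstimulated loading controls will show the staining that remains independently of the stimulus.

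What about effects on the neurons or the drugs? Cyclodextrins can bind hydrophobic compounds and interact with membrane lipids, so ordinary saline might slightly alter free bafilomycin or release properties. Removing a potential binder should, if anything, make the block of reacidification more dependable. Any such shift could complicate a direct comparison with older recordings, but every group in the new series receives the same saline, so it cannot masquerade as a difference in treatment within that series. Keeping the scavenger out of the loading step also favours dye uptake.

Does the analysis depend on it anywhere? Bafilomycin keeps exocytosed vesicles fluorescent after retrieval, and NH4Cl reveals the total pHluorin pool by neutralizing acidic compartments. Neither action needs a cyclodextrin, so the normalization and rate fits retain their meaning.

I see no route by which this saving would spoil either measurement. Keep Advasep-7 in the post-loading wash, use ordinary saline with CNQX and APV elsewhere as proposed, and leave the rest of the protocol as drafted.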